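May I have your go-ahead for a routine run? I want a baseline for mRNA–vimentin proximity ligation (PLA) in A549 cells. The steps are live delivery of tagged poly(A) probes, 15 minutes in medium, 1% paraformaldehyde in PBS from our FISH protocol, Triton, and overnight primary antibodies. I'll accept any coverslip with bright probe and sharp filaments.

One step is borrowed from a method that works in a different order. Such steps can outlive their purpose while imposing costs that the old checks never measured.

FISH fixes RNA for later hybridization, but yours is already hybridized. Meanwhile, paraformaldehyde can lower vimentin PLA counts, for reasons still untested. Your baseline would probably be too low, on coverslips that met both acceptance criteria.

Let the protein decide instead. Give the cells 10 minutes in cold methanol and 2 in cold acetone. This yields more PLA signal without detectable probe loss, whereas moving paraformaldehyde into cytoskeletal buffer doesn't close the gap. The evidence comes from one antibody, so run both fixations on about 30 cells each, twice. Include untagged probes and depolymerized vimentin, and choose by specific puncta per probe volume, however alike the stains look.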